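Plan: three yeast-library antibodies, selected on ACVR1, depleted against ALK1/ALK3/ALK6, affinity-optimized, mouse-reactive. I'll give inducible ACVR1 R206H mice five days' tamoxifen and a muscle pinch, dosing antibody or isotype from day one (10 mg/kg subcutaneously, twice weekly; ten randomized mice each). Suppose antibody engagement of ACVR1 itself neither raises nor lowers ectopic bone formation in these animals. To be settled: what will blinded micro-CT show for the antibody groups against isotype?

With ACVR1 engagement neutral, a difference would require another activity, such as binding to a related BMP receptor. That is unlikely here. The libraries were depleted against ALK1, ALK3 and ALK6, the most relevant relatives, and the extracellular domains in this family differ considerably. Any residual binding would have to be strong enough to alter receptor function and ectopic ossification. The isotype group shares the tamoxifen, injury and IgG exposure.

Micro-CT should therefore show ectopic bone at the pinched muscle in all groups. Volumes will vary widely between mice, but all three antibody groups should overlap with isotype, with no systematic increase or decrease.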